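# Testing for a protein complex between neighbouring cells

To test for binding between cells (in trans), people usually mix bait-only cells with partner-only cells and co-immunoprecipitate. If that mix is negative but co-transfection is positive, they conclude that binding occurs only within one cell (in cis). Yet the neighbour's partner can appear in the precipitate once the bait cells also express the partner. The evidence is unquantified blots of a single protein pair.

This happens with overexpressed, V5-tagged human β8 integrin and neuropilin 1 (Nrp1) in HEK-293T cells. Precipitating the integrin gives no detectable band for human NRP1 from neighbouring cells unless the integrin cells also express rat Nrp1. Whether this holds for other pairs, other cell types or endogenous expression levels isn't established.

The cause is uncertain. The added Nrp1 might bridge to Nrp1 on a neighbour, stabilize a weak complex or raise surface integrin. The comparison below is useful in each case.

## Procedure

1. Run a mix of bait-plus-partner cells with partner-only neighbours beside the conventional mix. Transfect the populations separately, trypsinize and mix them after 24 hours, and co-culture for 48 hours.

2. Give the neighbours a distinguishable version of the partner, and blot specifically for it. Start with orthologues and species-specific antibodies. The distinction is working if the antibody detects the neighbour's version but gives no band in lysate containing only the bait cells' version.

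3. Mix bait-plus-partner cells with empty-vector neighbours and precipitate the bait. A band here means that the antibody is detecting something other than the neighbour's transfected protein, such as the co-precipitated orthologue.

4. Lyse bait-plus-partner cells and partner-only cells separately, combine the lysates and precipitate the bait. A band here, with a clean empty-vector control, means that the proteins can associate after lysis.

5. Normalize each partner signal to the amount of bait recovered.

## Deciding

If the conventional mix gives a band that its own empty-vector and combined-lysate controls lack, the usual design is sufficient, and the bait cells do not need added partner.

If either control gives a signal comparable to the bait-plus-partner co-culture, do not call the interaction trans, because the conventional negative may be correct. If neither co-culture gives a band, report that no trans complex was detected under these conditions.

If the band appears only in the bait-plus-partner co-culture and both controls are clean, report evidence for a trans complex that depends on partner expression in the bait cells, noting that protein or plasmid transfer between cells is not excluded.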